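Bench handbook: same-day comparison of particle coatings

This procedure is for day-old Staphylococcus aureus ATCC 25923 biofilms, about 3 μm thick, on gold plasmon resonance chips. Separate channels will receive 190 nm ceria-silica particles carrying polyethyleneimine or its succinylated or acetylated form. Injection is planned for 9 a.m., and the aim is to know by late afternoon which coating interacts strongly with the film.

All three coatings lower the resonance angle for about eight hours, but only the cationic one raises reflectivity at the dip minimum.

1. Inject once signals plateau, leaving one channel particle-free, because growth changes both readings.
2. Fit minimum reflectivity R without rescaling, which would erase depth changes.
3. Calculate R(t) − R(injection) and subtract the control's change to isolate the particles' effect.
4. Leave scans running for 24–48 hours, because a late angle rise supports accumulation at the base.
5. That afternoon, report a sustained reflectivity rise as strong interaction, even while the angle falls.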